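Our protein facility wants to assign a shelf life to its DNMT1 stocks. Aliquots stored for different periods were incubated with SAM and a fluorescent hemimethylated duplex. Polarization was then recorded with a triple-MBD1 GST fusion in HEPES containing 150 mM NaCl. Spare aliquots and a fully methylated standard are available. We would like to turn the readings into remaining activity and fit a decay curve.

A decay curve requires readings that track the product fraction, x. Let R be the concentration of excess binding protein. Product occupancy is then a = R/(R + Kp), and substrate occupancy is b = R/(R + Ks), where Kp and Ks are dissociation constants. For equally bright probes,

signal = baseline + span × [b + x(a − b)].

At 150 mM NaCl, tandem MBD1 is essentially unselective, so a ≈ b and x drops out. Fresh and spoiled stocks would look alike.

Higher salt separates the constants, probably by screening nonspecific attraction. Differentiating a − b puts the best R at √(Kp × Ks). Expect to need roughly 400 mM NaCl and 1.5 µM protein. Reports are not unanimous, so measure both constants yourself across 150–400 mM or higher, titrating to several micromolar.

Reassay the spare aliquots without NaCl, keeping conversion in its initial linear phase. Stop with one volume of 3 µM fusion in 800 mM NaCl, and read 10–15 minutes later. Once standard mixtures confirm linearity, calculate x = (sample − substrate)/(product − substrate) from the signals, and fit activity against storage time.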